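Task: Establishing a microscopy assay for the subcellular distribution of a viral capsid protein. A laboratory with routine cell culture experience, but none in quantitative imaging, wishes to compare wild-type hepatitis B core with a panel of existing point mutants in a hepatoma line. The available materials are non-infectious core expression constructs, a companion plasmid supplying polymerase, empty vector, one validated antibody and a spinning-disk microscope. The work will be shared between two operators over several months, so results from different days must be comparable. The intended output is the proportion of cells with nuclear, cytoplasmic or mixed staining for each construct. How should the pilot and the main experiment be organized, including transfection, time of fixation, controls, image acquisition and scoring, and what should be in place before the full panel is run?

The pilot should establish a DNA dose and fixation time that reproducibly separate wild type from one or two mutants expected to differ, because core distribution varies with both. Wild type can itself be substantially nuclear early or at low doses.

Seed low-passage Huh7 in glass-bottom 24-well plates and transfect at about 50% confluence. Test 25, 75 and 225 ng core plasmid with polymerase plasmid at one-tenth of the core mass, making up to 500 ng with empty vector. Excess polymerase tends to hold core in the cytoplasm, so stay below about 1:5, and go lower if a nuclear mutant is clearly more nuclear without it, as this limit is only a guide. Fix at 24, 48 and 72 hours in 4% formaldehyde for 15 minutes, permeabilize with 0.2% Triton X-100, and counterstain with DAPI. Include empty vector, secondary-only and no-polymerase controls. Choose the lowest dose that reliably separates the constructs, keeping two times if the difference changes.

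Acquire short stacks at 40x or 60x with fixed, nonsaturating settings, selecting fields by DAPI. In CellProfiler, measure background-subtracted intensity in the nucleus and a surrounding ring at the midnuclear plane. Define the three categories by ratio cutoffs, such as above 1.5 and below 0.67, checked by eye. Blinded manual scoring is adequate for large effects.

Before running the panel, have sequenced plasmids, one antibody lot, frozen cell stocks, a written protocol with one plasmid ratio for all constructs, and a fluorescent reference slide. Both operators should obtain proportions within about ten percentage points.

Then run three independent transfections, scoring about 200 positive cells per construct each time. Put wild type and a reference mutant on every plate, split each construct's repeats between operators, and confirm differences at matched brightness. Check expression by Western blot, and retest apparently cytoplasmic mutants without polymerase.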